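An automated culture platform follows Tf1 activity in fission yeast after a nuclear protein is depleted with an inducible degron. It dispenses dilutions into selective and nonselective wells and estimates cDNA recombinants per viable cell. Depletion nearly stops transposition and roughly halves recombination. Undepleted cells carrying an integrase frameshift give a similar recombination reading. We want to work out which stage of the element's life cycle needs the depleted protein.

A recombinant arises when cDNA is made, reaches the nucleus and recombines. Integrase protein raises the yield even without catalysis. As a rough model for cells in which integration is blocked, write recombination relative to wild type as

R = E × P,

where E is the efficiency of the other steps, normally 1, and P depends on whether integrase is present.

A stable active-site mutant in undepleted cells has E = 1 and keeps the protein, so it measures P = B, about two-thirds for Tf1. A frameshift removes the protein and measures a smaller P, a little under half.

Depleted cells still encode intact integrase. If immunoblots show normal levels, their P is B, which gives

E ≈ R/B.

Dividing by the frameshift value would give E ≈ 1 and suggest a pure integration block. Dividing by B leaves these cells roughly a third short, so suspect expression, reverse transcription, nuclear import or recombination itself. Integration may also be impaired.

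Recombination need not be proportional to nuclear cDNA, and B rests on few alleles. Measure it on your platform by averaging several stable, integration-dead active-site mutants.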